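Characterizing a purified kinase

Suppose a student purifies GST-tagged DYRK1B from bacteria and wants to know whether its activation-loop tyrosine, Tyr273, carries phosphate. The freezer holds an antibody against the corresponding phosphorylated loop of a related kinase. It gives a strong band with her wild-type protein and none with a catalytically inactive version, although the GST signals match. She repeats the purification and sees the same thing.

She has evidence that the kinase folded and autophosphorylated on tyrosine. She does not yet know which tyrosine the antibody sees. Inactivating the enzyme removes all autophosphorylation, so binding at any of its phosphotyrosines would give this pattern, however often she repeats it. Family resemblance is no safeguard: the phospho-HIPK2 (Tyr361) antibody, used to report DYRK1A Tyr321, binds bacterial DYRK1A even when phenylalanine replaces that residue.

The informative addition is a Y273F mutant, expressed under the same conditions. Probe all three proteins for the advertised site, general phosphotyrosine and GST. Divide each phospho-signal by its GST signal, provided GST is well above background, and take the inactive lane as the baseline.

If Y273F keeps the band, treat the antibody as not site-specific. If it loses the band but retains other phosphotyrosine, the assignment is reasonable for this protein and host. If it loses both, it may simply be another dead kinase, and tandem mass spectrometry is needed to identify the residue.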